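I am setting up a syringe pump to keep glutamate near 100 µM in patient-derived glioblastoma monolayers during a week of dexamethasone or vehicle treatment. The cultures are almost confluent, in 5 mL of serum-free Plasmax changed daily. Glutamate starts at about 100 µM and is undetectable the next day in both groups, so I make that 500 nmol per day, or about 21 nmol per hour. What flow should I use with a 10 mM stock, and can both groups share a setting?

Measure the uptake rate before setting the pump, because 500 nmol is simply everything you supplied. Cultures like yours can clear it within about 3 hours, so they probably get a short pulse followed by roughly 21 hours near zero. Your estimate could be eightfold too low or worse, leaving the pumped cultures short of glutamate. The groups may match only because both ran out, and dexamethasone can speed clearance in some lines.

Not every lab sees such fast depletion, so test it in your own flasks.

1. Keep your working density and volume. For both treatments and cell-free controls, sample at 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding. Use tiny aliquots or parallel flasks. The first few hours matter most.
2. Correct for cell-free changes and fit only the initial, roughly straight decline. Any rate calculated from an exhausted sample is a lower bound.
3. Make sure several fitted points sit well above the detection limit, and that removing the last hardly alters the slope. If either test fails, repeat with earlier samples or more medium.
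4. Multiply the fall in µM per hour by 5 mL to get nmol per hour per flask. Divide by cell protein in mg to compare treatments.
5. Divide the starting concentration by the hourly fall to estimate how long a feed lasts. This time should scale roughly with medium volume per cell.
6. Your stock contains 10 nmol per µL, so divide each group's uptake per flask by 10 to get µL per hour. For illustration, a fall of 35 µM per hour would need 17.5 µL per hour, whereas your estimate gives about 2.

Assay glutamine as well, since the cells may convert some glutamate and secrete it. Once pumping begins, check glutamate after a few hours and then daily, adjusting each group separately as it grows.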